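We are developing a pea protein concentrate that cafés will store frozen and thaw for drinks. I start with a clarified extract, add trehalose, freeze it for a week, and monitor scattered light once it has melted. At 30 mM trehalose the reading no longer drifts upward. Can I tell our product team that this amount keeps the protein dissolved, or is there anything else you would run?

Measure what remains dissolved before telling them. Your protein may have clumped in the freezer, with trehalose only preventing further growth. That would also stop the drift, and the dose alone cannot distinguish these outcomes.

Freeze portions with trehalose ranging from below 1 mM to several hundred millimolar, plus an untreated portion. Ultracentrifuge after thawing and read the protein absorbance of each supernatant. Divide by the value for identically handled, never-frozen extract, then subtract from one to obtain the precipitated fraction. Recommend the dose where that fraction reaches zero, and judge alternative additives likewise.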